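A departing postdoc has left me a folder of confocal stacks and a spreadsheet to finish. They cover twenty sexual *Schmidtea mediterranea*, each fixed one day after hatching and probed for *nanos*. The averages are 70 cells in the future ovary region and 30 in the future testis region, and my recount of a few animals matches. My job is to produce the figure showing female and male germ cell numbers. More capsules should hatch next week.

My matching recount only shows that we see the same cells. What worries me is their identity. Near the brain, most *nanos* cells at this stage lack *piwi-1* and are likely somatic. They might be neurons, though that is only a guess from their location.

For a draft, I can plot 70 × 0.4 = 28 female cells and 30 × 1.0 = 30 male cells, both marked as estimates. The apparent female excess disappears. That is too big a change to rest on a borrowed factor with slim evidence behind it, so I want my own.

I will fix next week's animals at one day and label *nanos*, *piwi-1* and nuclei. I considered *klf4l*, but it would find only slightly more than half the female germ cells.

A cell will qualify when both signals ring its nucleus in one optical slice, since a projection could lend it a neighboring neoblast's *piwi-1*. Before rejecting anything, I need to see *piwi-1* in nearby neoblasts and almost all dorsolateral *nanos* cells. The final figure will show double positives per animal by region, with *nanos*-only cells listed apart.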